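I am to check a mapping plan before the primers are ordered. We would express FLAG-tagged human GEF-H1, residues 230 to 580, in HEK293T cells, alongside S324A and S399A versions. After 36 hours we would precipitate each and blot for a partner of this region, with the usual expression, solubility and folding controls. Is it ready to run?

We would be reading each substitution as the loss of a single function. That can mislead when the same change disables something else on which the readout depends. GEF-H1 has a known example: in the whole protein, S399A raises inhibitory phosphorylation at S886, and IKKε binding disappears even though serine 399 is dispensable for it. Full-length mapping therefore needs each mutant paired with S886A, and a phospho-S886 blot.

But that route requires the bait to contain S886, and ours stops at 580. However active the cells' kinases are, they cannot phosphorylate a missing residue, and there is no second background to build.

I'll approve the three constructs as planned. We will run them together, divide partner by precipitated bait and compare each mutant with the wild-type fragment. A folded mutant that loses binding will be reported as consistent with a contact in this fragment.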